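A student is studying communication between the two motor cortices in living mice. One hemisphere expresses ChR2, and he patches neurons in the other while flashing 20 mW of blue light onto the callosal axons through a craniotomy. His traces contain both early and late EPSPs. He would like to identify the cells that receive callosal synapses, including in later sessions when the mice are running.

Under strong light in vivo, monosynaptic EPSPs survive spike blockade, while relayed EPSPs do not.

Question 1. What should he apply?

He should put 1 mM tetrodotoxin (TTX) on the surface, verify that current injection elicits no spikes, and count surviving responses as direct.

Question 2. Why not copy the slice cocktail?

Its 4-aminopyridine is a needless convulsant here, and its thousandfold weaker TTX might spare deep relays.

Question 3. How can he classify cells during running?

He should calibrate a cutoff, probably around 5 ms, from the baseline onsets of about 15 TTX-tested cells. It replaces drugs provided the groups barely overlap and the light stays unchanged.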